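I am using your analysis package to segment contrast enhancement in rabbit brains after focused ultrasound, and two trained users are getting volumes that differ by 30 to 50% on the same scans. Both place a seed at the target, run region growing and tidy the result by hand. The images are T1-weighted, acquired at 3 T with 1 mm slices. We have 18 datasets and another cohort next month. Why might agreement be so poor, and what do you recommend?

The likeliest cause is that region growing depends on the seed and threshold, and enhancement fades gradually, leaving no clear edge for either user to follow. Hand editing adds more variation, and 1 mm slices magnify it. For a 4 mm sphere, moving the boundary outward by just 0.25 mm adds about 40% to the volume.

To find the source, have both users repeat five scans and save their masks before and after editing. Disagreement before editing implicates seeds or settings, while disagreement afterward implicates the tidying, often through different display windows.

I would replace both judgments with a fixed rule. Register the pre- and post-contrast images and calculate percent enhancement. Within a standard region around the planned target, keep voxels more than three standard deviations above the mean of an untreated contralateral region. Exclude ventricles and large vessels using masks defined beforehand, and allow only logged edits for obvious artifacts. Without pre-contrast scans, correct the bias field and normalize to the opposite side.

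Check this on the same five scans, aiming for volume differences below about 10% and Dice overlap above 0.8, then freeze the settings and reprocess all 18. Report summed enhancement too, since it depends less on the boundary. For next month's cohort, fix the contrast dose and delay, and consider 3D T1 imaging at about 0.5 mm isotropic. If masks spread into bright vessels, try T1-SPACE (3D variable-flip-angle turbo spin echo), which suppresses flowing blood. Its benefit varies between setups and is uncertain in rabbits, so run both sequences in a few animals first, and keep the current one if you will pool cohorts.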